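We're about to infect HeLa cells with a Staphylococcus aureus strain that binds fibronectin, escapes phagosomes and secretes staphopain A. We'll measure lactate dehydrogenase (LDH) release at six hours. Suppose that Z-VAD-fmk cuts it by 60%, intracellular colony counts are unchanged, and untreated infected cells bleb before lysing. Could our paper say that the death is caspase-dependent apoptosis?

Your only causal evidence would be the signal that one blocker takes away. Such a subtraction pools every contribution sensitive to the blocker under a single name. People measuring receptor binding can be caught similarly when an antibody fragment carries a cell-penetrating peptide. Excess unlabelled fragment lowers binding even on nominally receptor-free cells, possibly by competing for nonspecific contacts, so the receptor gets undue credit.

In your wells, the undue credit would go to caspases, and the hidden contributor would be staphopain A. Without that protease, six-hour lysis falls by roughly four-fifths, so even partial inhibition could plausibly give substantial protection. It also drives blebbing, and isn't needed for early bacterial growth, so your supporting observations fit either explanation.

Z-VAD-fmk does inhibit the purified enzyme, although the extent inside cells is unknown. To make your claim, you'd need protection by caspase knockout, and caspase activation before membrane rupture. Also test the drug with wild-type, protease-deficient and complemented strains, sampling late enough for the mutant to cause lysis. Otherwise, write: "Z-VAD-fmk lowered LDH release by 60% at six hours. Since it inhibits bacterial staphopain A as well as host caspases, caspase dependence remains unestablished."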